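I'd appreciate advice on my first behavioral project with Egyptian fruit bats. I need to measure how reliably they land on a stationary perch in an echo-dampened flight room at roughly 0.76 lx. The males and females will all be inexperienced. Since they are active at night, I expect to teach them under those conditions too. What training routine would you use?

I would change the lighting for the early sessions. Inexperienced bats taught at 0.76 lx don't attain 80% landing success, even when given about 100 tries.

Set the room to 28 lx and train until each bat manages at least 80% on two consecutive days. Follow that with approximately 90 more lit trials, because we don't yet know that newly qualified bats transfer well. Then go to 0.76 lx and train to criterion again, keeping the perch exactly where it was. Recovery is quick, and you should see landings on around four fifths of trials, although the bats will make more repeat approaches.

Why should an echolocating animal need a start in the light? The cause is unsettled. Trained bats do rely on memory of the perch's position. Vision reaches farther than sonar, so they may learn the layout by sight and draw on it later. Alternatively, the lit stage may just supply easier or longer practice at flying and landing. The routine works under either explanation, so start both sexes at 28 lx.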